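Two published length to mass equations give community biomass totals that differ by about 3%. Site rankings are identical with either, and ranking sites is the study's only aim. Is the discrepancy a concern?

No. Your aim is to rank sites, and both equations give the same ranking, so the choice doesn't affect your conclusion. A 3% difference is also small for length to mass equations, and is usually well below the variation between replicate samples.

Choose the equation that best matches your taxa, size range and region, and apply it to every site. In the methods, cite both and add a sentence such as "An alternative equation changed total biomass by about 3% and left site rankings unchanged." There is no need to reconcile the two, so you can go ahead with the analysis.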